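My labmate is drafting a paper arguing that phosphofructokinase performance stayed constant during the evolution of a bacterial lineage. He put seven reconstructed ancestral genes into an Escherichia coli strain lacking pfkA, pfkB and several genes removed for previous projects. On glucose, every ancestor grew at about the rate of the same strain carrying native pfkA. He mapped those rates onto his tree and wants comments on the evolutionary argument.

The argument depends on whether this strain could have revealed a change. A defect acquired during its long editing history could flatten every rate, including the pfkA control. He should culture that control beside the original wild type on glucose and compare their exponential slopes of ln(OD) against time. If the rescue reaches only a small fraction of wild-type speed, he should delete just pfkA and pfkB in a healthy parent, verify recovery and retest every ancestor. Should the rates remain alike, he needs enzyme assays before claiming that performance was conserved.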